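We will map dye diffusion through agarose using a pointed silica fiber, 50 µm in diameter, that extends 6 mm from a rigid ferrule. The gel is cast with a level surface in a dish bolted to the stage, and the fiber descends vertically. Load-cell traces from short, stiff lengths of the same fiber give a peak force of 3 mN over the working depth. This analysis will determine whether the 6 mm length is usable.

Each force trace arises as the tip dimples the gel, loads the fiber in compression and then breaks through, causing a sudden drop. The working fiber must carry the peak load without bowing.

Its capacity depends on whether the tip stays in place. Rounded, mobile targets with tough coverings, such as spinal ganglia, let a tip wander sideways and call for a fixed-free model (K = 2). Our gel is level, secured and entered perpendicularly, so we will use the standard fixed-pinned model (K = 0.7).

We will calculate I = πd⁴/64 from the diameter, then the buckling load P = π²EI/(KL)². With E = 73 GPa and L = 6 mm, I is about 3.1 × 10⁻¹⁹ m⁴ and P is about 12.5 mN. Our acceptance criterion is twice the peak force, or 6 mN, to allow for variation in gel batches and fiber diameter.

The fiber meets this criterion, so we will keep the planned length. During setup, we will confirm on video that it remains straight through puncture.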